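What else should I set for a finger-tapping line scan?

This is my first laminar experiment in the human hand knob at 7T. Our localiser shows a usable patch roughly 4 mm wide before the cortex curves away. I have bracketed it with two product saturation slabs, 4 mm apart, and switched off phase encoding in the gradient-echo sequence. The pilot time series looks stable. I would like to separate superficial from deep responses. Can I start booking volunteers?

First turn phase encoding back on and measure the line's half-maximum width with functional timing. Product slabs have soft edges, so your gap may give 7–9 mm, and some scanners need overlap even for that. Step down from +4 mm, comparing centre signal with an unsaturated image, and overlap only while enough remains. Squeezing these slabs to a true 4 mm sacrifices much of the line's signal. For your patch, have two thin, sharp bands programmed 3 mm apart, backed by two thick outer bands. That can deliver about 4 mm.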